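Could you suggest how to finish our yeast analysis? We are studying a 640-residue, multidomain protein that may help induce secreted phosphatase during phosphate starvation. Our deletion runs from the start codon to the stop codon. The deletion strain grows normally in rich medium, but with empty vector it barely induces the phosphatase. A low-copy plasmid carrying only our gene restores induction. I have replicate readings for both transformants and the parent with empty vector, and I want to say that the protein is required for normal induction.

You can make that claim with an ordinary knockout and rescue analysis.

Large deletions become hard to interpret when they leave a shortened protein behind and you credit its lost activity to the missing domain. The activity may belong to a neighboring segment that is still present but has been disabled. Your deletion removes the entire coding sequence, and your claim concerns the entire protein, so there is no domain assignment to get wrong.

1. Subtract the assay blank, and normalize each phosphatase reading to cell density and reaction time.
2. Within each experiment, calculate rescue as (deletion strain with gene − deletion strain with empty vector)/(parent with empty vector − deletion strain with empty vector). A value near one means full rescue.
3. Plot all three strains, showing the variation among independent cultures.
4. Report that the protein is required for normal induction under your starvation conditions.

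Give the rescue the most prominence, because it ties the defect to your gene. You need no finer deletions for this conclusion.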